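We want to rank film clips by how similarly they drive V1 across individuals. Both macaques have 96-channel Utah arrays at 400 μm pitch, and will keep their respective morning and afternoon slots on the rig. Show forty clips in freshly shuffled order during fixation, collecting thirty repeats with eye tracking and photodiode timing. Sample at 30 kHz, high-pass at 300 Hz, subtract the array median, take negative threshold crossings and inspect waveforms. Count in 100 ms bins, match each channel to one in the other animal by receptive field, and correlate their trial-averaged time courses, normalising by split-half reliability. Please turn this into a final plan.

I need differences between clips to reflect agreement between the animals, so I care most about anything that favours particular clips. The fixed slots tie time of day to monkey, but shuffling spreads changes in arousal and thirst across clips, and correlation ignores overall gain. I see no reason to swap them. Median subtraction removes shared signal along with noise, yet above 300 Hz, electrodes 400 μm apart mostly see different spikes, so shared rate changes should survive. Photodiode timing and 100 ms bins make small latency differences harmless.

Receptive field matching, assuming the arrays overlap in visual space, pairs locations but also pairs sites with arbitrary orientation preferences. A clip full of cuts or contrast swings will drive almost any two sites together. One dominated by moving, oriented edges may drive them differently even within one brain. Both responses can be highly repeatable, so reliability normalisation will not remove the difference. I think this is quite likely to shape the ranking, and a low score could be mistaken for individuality.

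Starting a clip also delivers an abrupt visual step. The resulting transient in both monkeys could dominate the correlation for an otherwise quiet clip, although how much depends on its length.

I will keep the slots, thirty shuffled repeats and signal processing as proposed, dropping the first 300 ms of each clip from the analysis. I will rank clips by normalised correlation between animals, and report beside each score the same measure for channel pairs within each animal, chosen for comparable receptive field separation and computed from separate trial halves to avoid shared noise. A clip that scores low in both comparisons probably just distinguishes local tuning, and I will call it individually variable only when agreement between animals falls clearly below agreement within them.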